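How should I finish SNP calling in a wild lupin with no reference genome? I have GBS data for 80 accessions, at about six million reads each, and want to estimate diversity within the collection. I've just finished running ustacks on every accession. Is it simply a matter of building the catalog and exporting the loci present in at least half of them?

That export could badly understate how many loci your accessions share, because cstacks can silently discard most of them, particularly in deep libraries. Combine all the consensus sequences, with accession names in their headers, and feed them back into ustacks using `-m 1`. Select clusters representing at least 40 accessions. Next, use blastn to collapse tags that are 98% identical or more, since alleles left as separate targets split the reads and conceal SNPs. Then map and call. Evidence is sparse, so check the benefit against your own cstacks catalog.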